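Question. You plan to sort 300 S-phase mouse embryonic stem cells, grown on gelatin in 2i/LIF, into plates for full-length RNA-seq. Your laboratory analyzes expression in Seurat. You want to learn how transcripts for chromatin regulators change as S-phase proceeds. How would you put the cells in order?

Model answer. Staging by expression infers a state from markers chosen in some reference system. Elsewhere those markers may respond differently, and unrecognized cells fall into whichever class needs no evidence.

Seurat's markers come from human tumors, and its fallback is G1, assigned whenever both scores are negative. Trusting it here would mean throwing away replicating cells.

Zero-centered scores would give about a quarter G1, but these cells can be mostly called G1, probably through species or cell-type mismatch. The few S calls mark early S, and the G2/M calls late S.

Because progression markers transfer poorly, I would derive my own. I would sequence DNA and RNA from each cell, correct DNA coverage against G1 controls, and keep cells with 10–90% of the genome replicated. I would then fit each gene's log expression against that percentage, build a diffusion map from the significant genes, and check that it follows replication.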